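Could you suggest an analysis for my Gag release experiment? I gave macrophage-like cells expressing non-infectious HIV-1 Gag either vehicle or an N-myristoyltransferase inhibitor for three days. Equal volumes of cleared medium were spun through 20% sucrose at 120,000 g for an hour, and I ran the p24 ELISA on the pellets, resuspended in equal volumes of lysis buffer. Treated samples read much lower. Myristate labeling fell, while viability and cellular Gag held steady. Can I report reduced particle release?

Most people would divide the treated p24 reading by the vehicle reading and report the drop as reduced particle release. For your samples, that is the right analysis.

The reading becomes misleading when the ELISA is run on unfractionated medium. After myristoylation is inhibited, unassembled Gag can apparently leave cells in soluble form, raising total p24 even as particles disappear. You assayed material that had passed through sucrose, so soluble antigen was left above the cushion and your signal already represents particle-associated Gag.

Read each sample from the standard curve and correct for dilution. Within each independent experiment, divide treated pellet p24 by matched vehicle pellet p24. The percentage reduction is 100 × (1 − that ratio). Plot the replicates with their mean and spread, and report any reading below the quantification limit as a bound.

Show myristate labeling, viability and cellular Gag alongside, since they support an active dose without cell loss or reduced expression. Label the axis "pelleted p24, relative to vehicle", and report that the inhibitor reduced particle release.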